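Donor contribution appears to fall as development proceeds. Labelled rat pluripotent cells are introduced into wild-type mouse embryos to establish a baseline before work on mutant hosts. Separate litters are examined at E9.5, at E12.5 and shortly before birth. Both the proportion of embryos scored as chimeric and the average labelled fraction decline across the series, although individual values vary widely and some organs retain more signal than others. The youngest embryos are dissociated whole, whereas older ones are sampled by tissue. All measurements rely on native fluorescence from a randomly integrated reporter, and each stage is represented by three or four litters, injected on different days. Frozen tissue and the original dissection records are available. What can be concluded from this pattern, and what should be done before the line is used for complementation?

The pattern is consistent with progressive loss of rat cells, which is expected in mouse hosts through cell competition and mismatched developmental timing. Highly chimeric embryos also tend to die by about E14.5, leaving weaker chimeras to be scored near birth. However, these data establish only that detectable fluorescence declines. Whole embryos cannot be compared directly with selected tissues, random integrants often silence during differentiation, and stage is confounded with injection day.

Start with the frozen tissue. Measure rat DNA by species-specific qPCR or digital PCR at a single-copy locus, using rat and mouse DNA mixtures from about 0.1% to 50% as standards. Include embryos scored as negative, if kept. Substantial rat DNA with little fluorescence indicates silencing or poor optical detection, whereas a parallel fall supports a real decline in contribution. Check each organ separately, since bright organs may simply express the reporter better.

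Next, use the records to compare embryos transferred, implantation sites, resorptions and live embryos for each litter. Rising losses, particularly alongside abnormal, strongly labelled early embryos, suggest death of high contributors. Stable survival favours donor cells being outcompeted or diluted. Look also for effects of passage and injection day, treating the litter as the experimental unit.

If the result remains unclear, split embryos from each of at least three injection sessions across all harvest stages, keep cell number constant, and sample comparable tissues. Check karyotype and mycoplasma status beforehand. Silencing calls for another clone or a reporter targeted to rat Rosa26, embryo death for fewer injected cells or earlier collection, and poor persistence for an earlier passage or another line.

Proceed to complementation once donor cells are reliably detectable in the target lineage when the organ begins to form. Low late contribution alone should not disqualify the line, because an empty niche can allow donor cells to expand far beyond their wild-type baseline. If rescue needs high overall chimerism, as it appears to for kidneys in Osr1-null hosts, collect at E13.5, before those embryos are lost.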